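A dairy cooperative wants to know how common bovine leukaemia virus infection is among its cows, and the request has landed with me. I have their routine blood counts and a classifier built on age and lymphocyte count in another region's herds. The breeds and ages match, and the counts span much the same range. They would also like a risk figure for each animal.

The usual shortcut is to correct the flagged fraction using the classifier's original sensitivity and specificity, but those may not travel. Slightly higher lymphocyte counts in these farms' uninfected cows could masquerade as many extra infections.

I will instead request antibody tests on about 400 randomly chosen cows, giving prevalence within roughly five percentage points. Each animal's predicted odds then get multiplied by the ratio of local to training infection odds. My caution is borrowed from human dengue models, so I will check the adjusted risks against the serology.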